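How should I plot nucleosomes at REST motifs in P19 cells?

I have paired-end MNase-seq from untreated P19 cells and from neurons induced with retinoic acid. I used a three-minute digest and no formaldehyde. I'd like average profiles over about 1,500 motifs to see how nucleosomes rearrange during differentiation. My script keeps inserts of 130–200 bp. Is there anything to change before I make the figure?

**Best answer:** Change the insert filter. With a digest like yours, REST-bound DNA can survive as roughly 122–137 bp pieces, so your script may draw the bound complex as a nucleosome.

Make one profile from those pieces and another from 162–188 bp inserts, which capture flanking nucleosomes with leftover linker. Leave out 138–161 bp. Losing the textbook 147 bp reads hurts, but the central population can stretch into that range.

These numbers come from one protocol and cell line, and reports elsewhere conflict. Test them by plotting insert length against distance from the motif in untreated cells, then put your nucleosome cutoff above where the central cloud fades. A whole-genome histogram won't show this, as your sites supply too few reads.

For similarly digested samples, use the same filters, count midpoints per 10 bp, smooth across three bins, and divide by each profile's mean. Look for a short-fragment peak inside a long-fragment gap.

That gap could conceal fragile nucleosomes, and arrays can outlast the central peak. Before your legend identifies the particle or says REST has left, get REST ChIP for both states and H3 ChIP from light and heavier digests.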